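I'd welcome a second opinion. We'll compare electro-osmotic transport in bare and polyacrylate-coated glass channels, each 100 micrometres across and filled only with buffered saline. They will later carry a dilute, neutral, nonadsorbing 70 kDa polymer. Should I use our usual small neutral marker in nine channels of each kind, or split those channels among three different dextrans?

Predicting a large solute from a small marker can go wrong when the surroundings treat the two differently. In crosslinked gelatin, for instance, larger dextrans can fall behind smaller ones, yet pull ahead when polyacrylate is blended in. This isn't seen consistently across labs, so in a gel you would check several sizes.

Such sorting needs passages not vastly wider than the molecules. Yours are open channels, thousands of times wider than the polymer, with polyacrylate only on the wall. In saline, electro-osmotic velocity is essentially uniform beyond a very thin layer at that wall, and neutral solutes of either size ride along together. These are the textbook conditions for a neutral flow marker.

Use your usual marker in all the channels, divide its velocity by the field, and apply the resulting ratio to your polymer.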